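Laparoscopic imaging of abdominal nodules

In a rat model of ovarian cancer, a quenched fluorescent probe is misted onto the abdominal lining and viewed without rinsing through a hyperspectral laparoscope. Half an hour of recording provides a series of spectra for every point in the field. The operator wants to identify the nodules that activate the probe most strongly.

These spectra arise from background, activated probe and intact probe, which glows wherever liquid gathers. With one dye spectrum, puddles can therefore resemble active nodules. The two forms may differ spectrally, so record intact probe on skin immediately after misting and activated probe on tumor at peak activation. Subtract each site's autofluorescence, fit both references alongside the backgrounds with nonnegative weights, and rank nodules by activated signal per area. Evidence for such shifts is limited, so first check that the two shapes differ beyond replicate variation.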